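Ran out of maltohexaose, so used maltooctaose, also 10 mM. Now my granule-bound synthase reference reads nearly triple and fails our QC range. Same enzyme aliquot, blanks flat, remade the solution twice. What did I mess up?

Probably nothing. Granule-bound synthase activity can jump abruptly at around eight glucose units, so maltooctaose can plausibly triple the rate. The enzyme may start holding on to chains of that length for several additions, though rate alone can't distinguish this from better binding. Flat blanks and repeat preparations support a real acceptor effect. Your QC range only applies to maltohexaose.

Borrow or reorder some and run both at 10 mM with the same aliquot. If maltohexaose passes, you have your explanation. If both read high, check the standard curve and other reagents.

Meanwhile, you can run samples and reference together on maltooctaose and record the substitution. Use about a third as much enzyme and confirm linearity with time. Don't divide by three to convert, since the ratio may differ between enzymes. Formal QC results will need maltohexaose or a newly validated range.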